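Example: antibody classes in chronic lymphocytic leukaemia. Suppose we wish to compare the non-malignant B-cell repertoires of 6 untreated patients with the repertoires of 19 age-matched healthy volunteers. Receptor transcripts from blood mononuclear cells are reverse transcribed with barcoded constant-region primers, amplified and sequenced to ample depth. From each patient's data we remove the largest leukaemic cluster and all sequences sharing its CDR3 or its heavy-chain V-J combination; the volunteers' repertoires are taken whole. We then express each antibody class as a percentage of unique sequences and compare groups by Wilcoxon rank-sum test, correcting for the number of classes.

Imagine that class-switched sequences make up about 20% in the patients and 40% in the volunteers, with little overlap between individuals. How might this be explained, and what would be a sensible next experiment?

One concern is that only the patients lose a V-J combination. However, a single combination usually holds a few percent of normal sequences at most. Even removing 10%, all of them switched, would lower 40% only to about 33%, so this cannot explain a halving.

Residual leukaemic sequences, usually IgM or IgD, could also dilute the switched fraction. They would have to constitute about half of the remaining unique sequences in nearly every patient. Removal by both CDR3 and V-J captures most subclones and error variants, and substantial unrelated second clones occur in only a minority, making this unlikely.

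The likeliest reading is a real relative deficit of class-switched cells in the non-malignant compartment, consistent with the antibody deficiency common in this disease. Impaired T-cell help, disrupted germinal centres or poorer survival of switched memory cells and plasmablasts could each produce it, although percentages alone cannot distinguish their loss from an excess of unswitched cells.

A sensible next experiment is to count non-malignant naive, switched memory and plasmablast populations per microlitre by flow cytometry, then sort naive cells from both groups and stimulate them with CD40 ligand, IL-4 and IL-21. Normal switching would point to deficient help or environment, testable by adding back patient T cells or leukaemic cells, whereas poor switching would suggest a defect in the B cells themselves.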